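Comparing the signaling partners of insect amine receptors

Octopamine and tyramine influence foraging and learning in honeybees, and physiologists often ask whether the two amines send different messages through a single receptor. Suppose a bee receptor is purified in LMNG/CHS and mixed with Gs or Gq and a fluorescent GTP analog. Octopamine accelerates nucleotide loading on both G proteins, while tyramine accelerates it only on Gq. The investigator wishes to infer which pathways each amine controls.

The inference must wait for a measurement in lipid. Detergent alone can cost a receptor one partner with one ligand, even with CHS added, so three working responses do not validate the missing fourth. Further replicates would carry the same uncertainty.

Reconstitute the preparation in bicelles, retest both G proteins with each amine at saturation, and compare with amine-free bicelles. Recovery of the tyramine Gs response marks its absence as environment-dependent. Continued absence in lipid and cells supports selectivity. Evidence for this effect is limited, so check each receptor directly.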